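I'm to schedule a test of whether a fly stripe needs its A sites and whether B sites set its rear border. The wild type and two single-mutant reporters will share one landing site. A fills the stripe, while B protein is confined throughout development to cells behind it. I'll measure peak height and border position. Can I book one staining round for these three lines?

Position effects are the usual worry, but the shared landing site covers those.

What makes me pause is removing parts one at a time, since a surviving inhibitor can make the missing part seem to be the driver. An A mutant can go blank because B is freed to repress, while B's own mutant looks harmless. For factors sharing cells, I'd assign neither role without checking for rescue in a double mutant.

However, B has to be in a nucleus to repress there, and it never enters this stripe. It can't explain a lost peak, and its own effect will be read in the cells behind. I'll book the three lines in one batch with a co-stained reference, reading a lost peak as a requirement for A sites and rearward expansion as repression through B sites.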